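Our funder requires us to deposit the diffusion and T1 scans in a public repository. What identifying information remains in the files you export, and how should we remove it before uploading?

Assume the exports are identifiable until you have checked them. The main risks are the face in the T1, which can be reconstructed and matched to photographs, and the metadata. DICOM headers can hold names, birth dates, hospital numbers, scan dates and site details, including in private vendor fields. NIfTI files drop most of this, but text can survive in description fields, header extensions, JSON sidecars and filenames. MRtrix headers can also retain names and command histories. Plain bval and bvec files are safe.

I would deposit only NIfTI files in BIDS format. Convert with dcm2niix using -ba y to anonymize the sidecars, and assign new random subject codes, keeping the key separately under restricted access. Remove any remaining dates, serial numbers and free-text comments, but keep phase-encoding direction, readout time and slice timing, which people need for preprocessing. If DICOM is mandatory, use a tool implementing the DICOM confidentiality profile, such as RSNA CTP, and confirm that the diffusion gradients survive.

Next, deface copies of the T1s with PyDeface, or use mri_reface if you want less disturbance to later morphometry. Inspect each in slices and as a 3D rendering, checking that the face is gone and the frontal and temporal poles are intact. Render the b = 0 images too, and if facial features show, apply the registered defacing mask to all diffusion volumes. Skull stripping with SynthStrip is a good fallback, though it limits reuse. Leave out logs, screenshots and FreeSurfer folders, which contain copies of the original head.

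Before uploading, reduce the participant table to essentials, band the ages, and search all filenames, headers and sidecars for known names, IDs and dates. Then run the BIDS validator.

Check your consent wording and data protection requirements first, though, because public release is irreversible and defaced scans may still count as personal data. If consent doesn't cover open sharing, ask the funder about controlled access.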